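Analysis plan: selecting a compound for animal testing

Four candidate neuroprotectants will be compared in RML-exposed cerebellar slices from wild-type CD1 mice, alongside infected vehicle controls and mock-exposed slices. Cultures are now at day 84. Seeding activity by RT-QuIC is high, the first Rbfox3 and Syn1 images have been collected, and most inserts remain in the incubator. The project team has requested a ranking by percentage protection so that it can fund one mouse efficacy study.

A ranking made now would probably order the compounds by noise and could discard the best one. Percentage protection divides by the damage in infected controls, which is expected to be near zero on day 84. Wild-type slices can track the disease in living mice, with prion load levelling off around eleven weeks and neuronal loss becoming detectable only around twenty.

1. Dosing will continue to day 168, which healthy cultures can reach. Most remaining slices will be allocated to days 140 and 168, with day 168 primary.
2. For each marker, stained area will be averaged over three granule-layer fields per slice.
3. Infected vehicle slices must show a clear deficit against age-matched mocks. Otherwise, the experiment will be reported as inconclusive and no compound will be rejected.
4. If that condition is met, protection will be calculated from group means as 100 × (treated − infected vehicle)/(mock − infected vehicle), and compounds will be ranked with confidence intervals.

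The expected onset rests on sparse evidence, so our own controls will decide whether ranking is justified. Animal funding will await that check.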